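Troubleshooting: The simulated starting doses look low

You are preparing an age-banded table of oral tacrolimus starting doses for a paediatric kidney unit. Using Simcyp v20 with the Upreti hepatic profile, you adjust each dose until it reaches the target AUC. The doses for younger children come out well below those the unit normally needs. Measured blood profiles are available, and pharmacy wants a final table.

The usual fix is to refit liver maturation, but that can hide an intestinal error. Upreti defaults to no gut ontogeny, while Salem defaults to a maturing curve. Insufficient gut activity can roughly double predicted AUC, halving your doses.

Before recalculating, pair each liver profile with explicitly set maturing, flat and Upreti gut curves, keeping CYP3A5 ontogeny constant. Build the last from Upreti's liver parameters. Base the table on the pairing that matches measured AUCs without age drift. Upreti in both organs may help, but results differ between centres, so validate locally, including troughs, which it may underpredict.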